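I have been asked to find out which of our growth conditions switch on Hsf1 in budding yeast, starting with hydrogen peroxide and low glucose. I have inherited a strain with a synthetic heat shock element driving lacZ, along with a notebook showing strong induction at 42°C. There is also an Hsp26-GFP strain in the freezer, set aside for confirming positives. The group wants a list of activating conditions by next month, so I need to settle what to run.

The only validation in that notebook is heat. Reporters that heat induces strongly can still miss different stresses: HSE-lacZ can catch peroxide yet barely register starvation, while tagged Hsp26 can do the reverse. If I screen with one and demand confirmation from the other, I could lose both responses.

I will pilot both strains against each stress, varying dose and time, and divide treated signal by matched mock. Whichever responds reproducibly becomes that stress's reporter, and either alone earns a candidate hit. Findings vary between labs, so my pilot must decide the pairings.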